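Counting actin cups in Hydra is meant to reveal how much fluid its cells engulf, since each gulp begins with a cup. Gadolinium raises the count markedly without detectably adding dye-filled vesicles. Whether the cups abort or the dye goes unseen is unresolved, so vesicle yield has to be measured directly.

Algal physiologists use a fluorescence ratio, Fv/Fm, as a quick sign of photosynthetic health. After long darkness it can look sound while electron transport is undetectable, because it reports the potential of the machinery that still fluoresces without making it work under sustained light. Both measurements stop short of the performance they are used to claim.

**Exercise**

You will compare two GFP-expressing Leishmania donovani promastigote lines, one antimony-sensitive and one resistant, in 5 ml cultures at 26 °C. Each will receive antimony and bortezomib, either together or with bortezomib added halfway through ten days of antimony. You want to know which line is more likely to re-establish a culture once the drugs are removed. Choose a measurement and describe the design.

**Solution**

Re-establishing a culture takes many steps, and a test of only the first requirements will pass cells that cannot finish. The tempting choice is to count green, dye-excluding cells at washout. Like cups or the algal ratio, these show that some equipment is present. They could make a line that seldom recovers look the hardier one. Unlike algal electron transport, however, the function needed here cannot be tested in minutes.

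After sequential treatment, arrested sensitive cells can retain both signs yet mostly fail to regrow, whereas a resistant line with barely any viable-looking cells can repopulate its flasks. This reversal rests on limited evidence and is unexplained.

Measure regrowth in all four combinations of line and schedule, because similar staining can conceal different recovery. Include antimony-only controls, wash independent cultures, and inspect them weekly for motile, multiplying cells. Give the fraction regrown by day 21 after washout, with a binomial interval. Confirm that controls regrow and positives survive passage. Keep negatives for at least five weeks, and describe them as showing no regrowth by a stated day.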